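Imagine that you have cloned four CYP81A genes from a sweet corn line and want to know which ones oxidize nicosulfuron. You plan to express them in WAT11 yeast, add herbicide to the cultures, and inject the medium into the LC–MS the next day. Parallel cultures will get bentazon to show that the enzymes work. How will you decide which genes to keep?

Don't decide from that medium, because you could throw away the very gene you want. Yeast expressing maize CYP81A9 or CYP81A16 can oxidize bentazon and yet show no nicosulfuron product in the medium. Prepare microsomes from that yeast, and they hydroxylate nicosulfuron. Perhaps the cells take it up poorly, although breakdown in the medium or trapped product could also explain it. Whatever the reason, your bentazon control vouches only for bentazon.

So begin with microsomes. Give them 200 µM nicosulfuron and 1 mM NADPH for 20 minutes at 28 °C, and look for the product at m/z 427 in positive mode. Run CYP81A9 on nicosulfuron alongside. It should give clear product, while empty-vector and no-NADPH reactions should give none.

Now, microsomes miss things too. With certain wheat enzymes, pinoxaden can give a little product in day-long cultures and none detectable in microsomes. For any substrate you haven't validated in microsomes, follow a blank with 24-hour feeding against an empty vector. For today's question, keep the genes whose microsomes hydroxylate nicosulfuron.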